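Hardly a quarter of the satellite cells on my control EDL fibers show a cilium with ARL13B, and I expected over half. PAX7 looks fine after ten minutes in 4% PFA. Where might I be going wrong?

My first suspicion is that the cells are activating during isolation. Cilia are mostly found on quiescent satellite cells and are lost as they activate, and digestion plus picking can take hours. PAX7 persists throughout, so it won't warn you.

The quickest test is to fix one EDL immediately after dissection and tease out small bundles, then isolate fibers from the other leg as usual and stain both together. If only the bundles have plenty of cilia, the prep is responsible. If both are low, look at imaging and staining.

1. Shorten the time to fixation. Digest only until fibers loosen, usually about an hour in 0.2% collagenase, triturate gently with a wide, serum-coated pipette, and fix in batches as you pick. If you culture the fibers first, a quarter could be the real figure.

2. Check that you can resolve the cilia. They can be a micron or less in length and look like dots end on. Use a 60x or 63x oil objective with 0.3 µm steps through the whole cell, and score individual slices from cells on the near side of the fiber. A centrosome marker such as pericentrin helps separate stubs from speckles.

3. Test the ARL13B staining. Ten minutes in 4% PFA normally works, but methanol or harsh detergent can weaken this membrane-associated signal. Try 0.1 to 0.2% Triton for ten minutes and primary overnight at 4 °C. Include 3T3 cells starved of serum for 24 hours, and replace or titrate the antibody if their cilia are faint. Acetylated tubulin is a useful second marker, though it also labels other microtubules.

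4. Consider the controls themselves. Young, growing mice have more cycling satellite cells, and aged mice have fewer ciliated ones. If yours are tamoxifen-treated Pax7-CreERT2; Ift88 flox/+ mice, losing that one copy may also lower ciliation. Compare with an uninjured young adult wild type.

If isolation keeps costing you cilia, quantify in the immediately fixed bundles, aiming for at least 50 PAX7-positive cells per mouse. Check each cilium's origin carefully there, since neighboring FAPs are often ciliated.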